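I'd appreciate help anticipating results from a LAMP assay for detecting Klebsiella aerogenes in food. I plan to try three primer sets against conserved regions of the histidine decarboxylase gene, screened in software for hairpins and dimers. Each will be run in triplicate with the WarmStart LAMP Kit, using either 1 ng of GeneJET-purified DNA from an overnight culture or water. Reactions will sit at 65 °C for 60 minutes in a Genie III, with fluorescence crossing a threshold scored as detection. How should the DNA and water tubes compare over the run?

One nanogram is roughly 200,000 genomes, so working primers should amplify it quickly. The water tubes are less certain. LAMP's long, concentrated primers can prime on one another, software screening misses some of this, and an hour is often enough for the products to cross threshold. Your scoring would count that as detection.

Only the run can reveal which sets do this, so compare annealing peaks, choose the set with the widest gap between DNA and water, and establish a cutoff using additional blanks.

Expect DNA tubes to cross at roughly 10 to 20 minutes. Water tubes should be flat then, but some may well rise erratically after roughly 30 to 40 minutes.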